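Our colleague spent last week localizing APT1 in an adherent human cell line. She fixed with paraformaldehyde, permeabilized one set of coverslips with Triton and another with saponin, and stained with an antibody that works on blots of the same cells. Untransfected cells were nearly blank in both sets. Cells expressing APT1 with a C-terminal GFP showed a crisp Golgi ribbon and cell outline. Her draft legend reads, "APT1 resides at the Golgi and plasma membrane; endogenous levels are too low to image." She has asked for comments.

Neither half of the legend is established. GFP roughly doubles the size of APT1 and appears to produce the very distribution she saw, whereas untagged, myc-tagged and endogenous APT1 are mainly mitochondrial. The blank cells may contain plenty of protein with an inaccessible epitope. Both her detergents are nondenaturing, so trying the pair did not test that possibility.

She should repeat the experiment with SDS and heat in place of permeabilization. Cells on glass are fixed for 20 minutes at 37°C in 3% paraformaldehyde, then quenched for 10 minutes in 50 mM ammonium chloride, with three PBS washes before and after quenching.

The decisive treatment is 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, presumably at room temperature, followed by 5 minutes at 95°C. The liquid must cover the glass throughout.

Once cool, the coverslips need at least three PBS washes and an overnight block in 0.5% BSA in PBS, preferably refrigerated. Primary and secondary incubations take 30 minutes apiece at room temperature, each followed by three washes.

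Validation of this approach is narrow and other groups' findings differ, so she needs her own check. Normal and APT1-depleted cells should each receive either retrieval or 5 minutes of 0.1% Triton. Loss of signal on depletion decides which preparation to use, regardless of any resemblance to the GFP images.

She should also confirm that cells remain attached and that TOM20 and GM130, stained with host-compatible antibodies, still outline normal organelles. A mitochondrial result should be backed by APT1 enrichment alongside TOM20 in gradient-purified mitochondria depleted of tubulin and GM130. Even then, the legend should avoid "exclusively," because retrieval could wash out soluble protein and equally loaded fractions do not measure each compartment's share.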